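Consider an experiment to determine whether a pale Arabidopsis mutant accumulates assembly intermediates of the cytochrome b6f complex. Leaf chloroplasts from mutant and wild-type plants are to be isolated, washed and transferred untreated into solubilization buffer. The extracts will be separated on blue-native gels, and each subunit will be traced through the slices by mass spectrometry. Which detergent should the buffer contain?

Protein recovery with digitonin depends on whether Arabidopsis chloroplasts have already been cross-linked with DSBU, and it declines as that dose increases. Large assemblies from such samples call for about 1 mM DSBU and extraction in 1% SDS, with masses stated as apparent.

The chloroplasts in this example receive no cross-linker, so the loss does not arise. Without covalent links, SDS would dissociate the very intermediates being sought. Solubilize both genotypes in digitonin, and compare their subunit profiles under standard blue-native conditions.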